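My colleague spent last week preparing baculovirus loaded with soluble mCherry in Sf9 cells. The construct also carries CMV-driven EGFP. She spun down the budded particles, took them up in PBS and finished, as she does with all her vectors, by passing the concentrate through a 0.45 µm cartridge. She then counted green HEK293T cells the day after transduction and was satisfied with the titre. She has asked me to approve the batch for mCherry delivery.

Green cells arise from delivered DNA, whereas red cells depend on mCherry held loose beneath the viral envelope. Filtration after concentration can sharply cut the red signal and nearly spare the green, so her count cannot justify approval. She should prepare another batch, filtering only the dilute supernatant and using sterile technique from pelleting onwards, with a sample cultured for contamination. To see what her cartridge costs, she can filter one spare portion and compare it with the remainder, measuring cellular mCherry at 4–8 hours at matched, non-saturating transducing doses.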